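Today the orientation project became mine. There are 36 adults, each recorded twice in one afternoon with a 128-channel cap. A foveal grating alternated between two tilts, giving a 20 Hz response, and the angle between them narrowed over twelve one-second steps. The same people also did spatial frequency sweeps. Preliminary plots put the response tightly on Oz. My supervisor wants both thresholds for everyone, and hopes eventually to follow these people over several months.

What will decide the threshold at tiny tilts? Mostly it is whether a weak response clears the background. Oz shares much of that background with its neighbors, and averaging the whole cap for a reference would hardly remove it. Using the neighbors will eat some response, but that is a good trade if the noise falls further.

So I will fix bad electrodes first and make the mean of Oz, O1, O2, POz and Iz my reference, which is roughly a Laplacian at Oz. Those five traces will then add to zero, so I must pick one electrode per person and condition, by mean z over the more visible half of the steps. Each z compares the trial-averaged waveform's 20 Hz amplitude with the bins at 13–18 and 22–27 Hz.

I have grounds to hope for more reliable orientation thresholds, but little to suggest that for spatial frequency. I will calculate ICC(3,1) for each under both references and bootstrap people for the differences. Stability over months will need its own check.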